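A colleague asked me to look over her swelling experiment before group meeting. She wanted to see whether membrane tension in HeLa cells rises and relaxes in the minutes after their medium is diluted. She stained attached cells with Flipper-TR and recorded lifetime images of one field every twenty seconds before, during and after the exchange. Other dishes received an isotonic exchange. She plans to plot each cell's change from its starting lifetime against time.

A rushed review would wrongly conclude that so brief a response must have been missed and send her back to repeat it with fixed samples. That concern applies when transfer or settling outlasts the response. In those cases, staining live cells and adding paraformaldehyde while they are still perturbed can preserve a lifetime difference, provided an identically fixed osmotic pair confirms it.

Her acquisition, however, ran straight through the exchange, with frames much closer together than the minutes over which cells adjust. No handling gap exists. She also needs to follow individual cells, which only live imaging allows.

I told her to proceed as planned. She should confirm that each membrane region stays in focus and has enough photons for a two-exponential fit, then track the dominant component, usually the longer one. Subtracting each cell's initial value gives the curves she wants, and the isotonic dishes will expose effects of illumination or fluid exchange. A rise and fall beyond those controls would be consistent with a passing increase in tension.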